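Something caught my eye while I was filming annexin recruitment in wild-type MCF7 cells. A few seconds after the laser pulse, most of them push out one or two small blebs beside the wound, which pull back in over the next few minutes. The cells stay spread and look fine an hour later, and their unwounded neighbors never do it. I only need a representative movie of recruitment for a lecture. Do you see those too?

I don't have microscope time of my own to draw on, but blebs like those are a well-recognized, normal response to wounding. Calcium entering through the hole locally loosens the membrane from the actin cortex and promotes contraction, so pressure pushes out a bleb. It pulls back as the cortex reassembles underneath.

Nothing you describe suggests a problem. The blebs are local and reversible, the neighbors are quiet, and the cells look healthy an hour later. I'd only turn the laser down if cells started rounding up or making large blebs that kept swelling.

For the lecture, pick a cell with clear recruitment and steady focus, and leave the blebs in, since they are representative of what most of your cells do. You may well have the movie already. If a bleb hides the wound, film a few more with the pulse aimed at a flat, free edge of the cell. Keep a few frames from before the pulse, mark the wound site, and add a timestamp and scale bar. Set the contrast on the brightest frame and hold it fixed so that the annexin patch doesn't saturate, then export it as a looping MP4, because the audience will probably miss the first seconds on the first pass.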